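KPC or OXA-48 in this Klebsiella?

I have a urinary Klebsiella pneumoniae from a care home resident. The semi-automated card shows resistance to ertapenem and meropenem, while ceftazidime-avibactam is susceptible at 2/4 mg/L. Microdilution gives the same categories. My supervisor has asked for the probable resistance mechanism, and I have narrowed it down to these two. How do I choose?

Best answer: Both are plausible, as is ESBL or AmpC with porin loss, but you cannot drop metallo-β-lactamases yet. Some isolates with functioning NDM or VIM read susceptible at the zinc levels in cards and microdilution broth alike. Among Enterobacterales carriers, the susceptible share runs from none to about a quarter, depending on the collection.

Write "class B less likely, not excluded" and order a PCR that includes NDM, VIM and IMP. If one turns up, warn the prescriber. Then check activity by EDTA-modified carbapenem inactivation before attributing the MIC to zinc, because a truncated gene can look the same.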